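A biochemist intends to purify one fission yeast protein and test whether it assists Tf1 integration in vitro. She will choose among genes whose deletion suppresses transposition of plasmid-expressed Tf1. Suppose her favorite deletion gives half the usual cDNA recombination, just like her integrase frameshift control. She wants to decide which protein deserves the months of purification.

**Does that match justify her favorite?**

No. In fission yeast, plasmid-borne Tf1 making stable, noncatalytic integrase recombines at about two-thirds of normal, above the frameshift's half.

**What comparison should guide her?**

She should count recombinants per viable cell for wild-type, frameshift and active-site elements in parallel, with identical reporters and three or more isolates each. A consistently higher active-site value becomes her benchmark.

**Which protein should she purify?**

She should blot all candidates for Gag and integrase, then choose one whose deletion meets the benchmark and keeps both above half their normal levels.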